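Antimycin A is used to find out what cells do when respiration is blocked. However, one lot can arrest heart-derived cells that other lots leave dividing, for unknown reasons. More generally, repeating an experiment from one container measures the consistency of handling, and says nothing about variation between manufactured batches.

**Exercise**

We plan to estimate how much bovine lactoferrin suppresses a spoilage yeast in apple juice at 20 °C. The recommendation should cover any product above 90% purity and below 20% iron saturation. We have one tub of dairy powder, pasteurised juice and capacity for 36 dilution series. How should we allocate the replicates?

**Solution**

The tub, like the antimycin lot, is a sample of one. Thirty-six repeats could give a precise dose that is far too low for other qualifying products.

Similar free iron-binding capacity doesn't ensure similar potency. In defined media, on limited evidence, intact lactoferrin can remain about 16-fold weaker than fragment-rich powder even after iron removal. Fragments are probably responsible, although the powder's activity withstands dialysis and is lost on iron loading. In juice, the gap is a suspicion to test.

Obtain three more products, including a largely intact one, and compare fragments by SDS-PAGE at 2 and 100 μg per lane. Allocate four products by three iron states (untreated, depleted and loaded) by three days, remeasuring protein after treatment. If the untreated products consistently differ more than twofold, recommend doses by product, and compare the depleted portions to see whether source matters beyond iron.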